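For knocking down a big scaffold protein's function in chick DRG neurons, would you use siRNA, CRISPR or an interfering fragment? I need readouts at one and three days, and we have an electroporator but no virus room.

I'd use an interfering fragment for day one, provided there is a well-characterised one for the interaction you care about, and keep it for day three only if the cells stay healthy. It acts as soon as it is expressed, whereas siRNA and CRISPR must wait for existing protein to turn over. Big scaffolds are often long-lived, so much of it could remain at day one.

Put the fluorescently tagged fragment under a CAG promoter and electroporate freshly dissociated cells. Start with 2 to 3 µg of endotoxin-free plasmid per million cells in 100 µl, using your machine's chick DRG or primary neuron programme, and add warm medium immediately. Plate on polylysine and laminin with 20 to 50 ng/ml NGF, with separate coverslips for each day.

Compare it with the tag alone and, ideally, a non-binding mutant. Stain to confirm that the scaffold or its partner is displaced, score moderate expressers, and count surviving transfected neurons on both days, since toxicity can mimic a phenotype. The Golgi-binding AKAP9 fragment, for example, can reduce survival over several days in adult rat DRG neurons.

If yours does too, electroporate a fluorescently marked Cas9 and guide plasmid before plating for day three. Two days can be enough for depletion, but check by staining for your protein in chick, against a non-targeting guide.

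Choose siRNA if there is no good fragment or you need to remove the whole protein. Try two chicken-specific sequences separately at around 200 nM in the cuvette, with a GFP plasmid, and check depletion by staining. Replating at day two or three lets you watch axons regrow after depletion. For depletion from the start, electroporate CRISPR plasmids into the neural tube in ovo around E2 and culture the ganglia several days later.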